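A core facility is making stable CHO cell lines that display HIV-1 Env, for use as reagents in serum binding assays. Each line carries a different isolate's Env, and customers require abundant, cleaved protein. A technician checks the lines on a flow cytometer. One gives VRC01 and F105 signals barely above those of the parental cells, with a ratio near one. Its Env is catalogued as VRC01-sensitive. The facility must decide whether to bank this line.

Most people would first sort for brighter VRC01 staining, then discard the line if that failed.

**1. Why might that waste a good line?**

VRC01 and F105 both target the CD4 binding site. Shielding there by glycan 197 can leave an abundant, cleaved Env almost unstained by either, so neither VRC01 brightness nor the ratio is informative. The catalogue offers no protection, because neutralization below 1 µg/mL can coexist with marginal staining.

**2. How should the technician reassess it?**

She should establish abundance elsewhere on the protein, using both 2G12 and PGT121 in case one epitope is absent. Next she should titrate PGT151 and PGT145, which depend on cleavage, and the non-neutralizers F105, b6 and 39F. PG9 cannot stand in for PGT145, as it may recognize the precursor equally well.

After subtracting parental-cell fluorescence from every reading, she divides each antibody's value by the abundance marker's value. Known cleaved and uncleaved Envs, scaled to that same marker, define high and low.

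High PGT151 with low non-neutralizer binding passes, however faint VRC01 is. High non-neutralizer binding indicates uncleaved or open Env and fails. Expression with neither kind of binding leaves the question open. A negative PGT145 stain alone is no reason to reject.

**3. What is needed before banking?**

A passing or undecided Env should be tested beside its own cleavage-defective version. That version should express equally and bind more non-neutralizing antibody, though the rise may be only about twofold. She should then precipitate plasma membrane Env with a cleavage-independent antibody that binds this isolate and blot it alongside uncleaved material, looking for mostly gp120. Soluble CD4-induced shedding is only corroboration. These checks matter because the approach rests on very few clade B Envs.

If customers need VRC01 binding and glycan 197 is present, an N197D variant may provide it. It must retain quaternary antibody binding and low 17b binding.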